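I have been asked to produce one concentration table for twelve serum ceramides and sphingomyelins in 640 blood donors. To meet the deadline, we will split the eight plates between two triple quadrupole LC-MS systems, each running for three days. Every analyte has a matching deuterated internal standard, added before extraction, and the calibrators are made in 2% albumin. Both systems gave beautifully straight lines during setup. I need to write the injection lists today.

A table built from one calibration per machine could make donors look different merely because they were injected on different days. The analyte/internal-standard area ratio can drift despite an exact deuterated match, especially for sphingolipids. If a slope climbs by a tenth, later results read a tenth high, however straight the setup line was.

So each plate gets a full calibration series, evenly spaced in the queue, and about six pooled quality controls (QCs). I will randomise donors across plates. I will fit each series separately as R = a + bC, with area ratio R, concentration C and weights 1/C. For this exploratory work, I need r² above 0.99 and at least six standards within 25% of nominal.

The decisive step is calculating C = (R − a)/b from the passing curve closest in injection time on the same machine. A curve from the other system never qualifies.

I cannot predict whether either system will drift, so I will plot slopes and QCs over time for each. Corrected QCs should be level, without steps, with a coefficient of variation within 25%.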